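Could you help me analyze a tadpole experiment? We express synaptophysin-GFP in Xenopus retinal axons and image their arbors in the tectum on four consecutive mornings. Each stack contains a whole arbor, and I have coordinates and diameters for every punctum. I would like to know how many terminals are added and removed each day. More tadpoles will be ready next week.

Use next week's animals to test whether position identifies a terminal. In developing mouse cortex, even large puncta travel, divide and fuse within minutes, so overnight matching can score one survivor as both removed and added. That evidence is limited, and tadpoles need their own check.

1. At each stage, record a stack every 30 seconds for up to 30 minutes and track puncta in 3D.
2. Provisionally call steps above 0.1 µm/s movement, confirming that stationary puncta jitter less than this.
3. Score the fraction moving within five minutes for small and large puncta. Tally splits and merges separately.
4. Unless travel beyond your intended matching radius is negligible, do not link puncta between mornings, whatever their size.

Your existing stacks still show net growth. With detection settings fixed and punctum brightness stable, count within a constant volume enclosing the arbor. Compute D = count/volume, then 100 × (D₂ − D₁)/D₁. This gives the balance of additions and removals, without resolving either separately.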